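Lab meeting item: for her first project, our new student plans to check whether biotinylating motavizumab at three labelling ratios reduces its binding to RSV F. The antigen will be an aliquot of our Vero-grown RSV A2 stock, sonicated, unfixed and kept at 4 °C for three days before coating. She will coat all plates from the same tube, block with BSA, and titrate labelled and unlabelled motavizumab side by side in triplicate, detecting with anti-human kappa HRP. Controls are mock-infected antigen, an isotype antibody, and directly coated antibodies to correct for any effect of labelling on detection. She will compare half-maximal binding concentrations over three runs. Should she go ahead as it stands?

Let's start with the antigen, since it gets the roughest treatment. RSV F is metastable, and after sonication and three days at 4 °C we should expect an uncertain share to have flipped to the postfusion form. With a prefusion-specific antibody, that could leave us comparing curves on very little target. But motavizumab recognizes site II, which is displayed on both conformations, so its epitope survives. Coating every plate from one tube also means that labelled and unlabelled antibody see the same mixture. Growth in Vero cells is known for truncating G, which we aren't measuring, and the mock antigen covers binding to cell debris.

Next, could we see a loss of binding that isn't there? Biotin on light-chain lysines could hinder the anti-kappa reagent, making heavily labelled antibody look weaker. Her directly coated antibodies address that, and a modest, uniform loss of detection would mainly lower the plateau, with little effect on the fitted midpoint. Any biotin in the BSA is irrelevant because we use no streptavidin.

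Could we miss a real loss? Motavizumab binds very tightly, and an IgG can hold coated antigen with both arms, so a small change in intrinsic affinity might leave the curve unmoved. That would matter if we were reporting a dissociation constant. Our question is whether the labelled reagent still binds F as well as the original, and inactivating an appreciable fraction of it, or substantially weakening it, would shift the titration to the right. Three labelling ratios let us see whether any shift grows with modification, while three runs tell us how it compares with ordinary variation.

None of these leaves a serious risk of misleading her about binding in this assay. She should go ahead as it stands.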